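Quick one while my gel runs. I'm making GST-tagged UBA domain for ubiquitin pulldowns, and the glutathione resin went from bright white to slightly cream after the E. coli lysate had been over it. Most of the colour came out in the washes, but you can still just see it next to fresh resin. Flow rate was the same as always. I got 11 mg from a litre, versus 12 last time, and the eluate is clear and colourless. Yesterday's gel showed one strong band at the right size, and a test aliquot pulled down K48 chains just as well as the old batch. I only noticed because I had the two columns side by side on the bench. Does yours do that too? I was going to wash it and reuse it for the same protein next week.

A slight cream tint is normal after E. coli lysate, usually from traces of host material sticking to the beads. Your yield, flow, purity and binding are all fine, so go ahead and reuse it.

Wash with about five column volumes each of elution buffer, high-salt buffer (0.5 to 1 M NaCl) and water, then store at 4 °C in 20% ethanol. If flow or yield ever drops noticeably, use two volumes of 6 M guanidine hydrochloride, followed immediately by five of PBS.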